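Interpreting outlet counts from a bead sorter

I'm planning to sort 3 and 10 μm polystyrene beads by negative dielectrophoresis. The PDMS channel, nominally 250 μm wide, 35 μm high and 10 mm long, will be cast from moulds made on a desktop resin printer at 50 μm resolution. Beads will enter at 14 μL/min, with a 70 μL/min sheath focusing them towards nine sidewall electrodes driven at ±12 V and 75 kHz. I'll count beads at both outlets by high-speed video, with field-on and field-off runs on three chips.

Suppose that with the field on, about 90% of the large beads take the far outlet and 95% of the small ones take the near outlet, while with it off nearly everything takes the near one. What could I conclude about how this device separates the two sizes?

The combined flow of 84 μL/min gives a nominal mean speed of about 0.16 m/s, a transit time of about 60 ms and a Reynolds number near 10. Flow is laminar, but passive size-dependent effects deserve consideration.

A printer working at 50 μm resolution may leave wavy walls and a height noticeably different from 35 μm. Those features could bend streamlines or combine with inertial lift to displace the larger beads. To explain the sorting, however, they would have to carry most large beads across the outlet dividing streamline. The same walls and flows are present with the field off, when nearly everything takes the near outlet. Geometry may shift the exact percentages, but it does not produce the separation by itself.

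Field-driven fluid motion, such as electrothermal flow, would escape that control. It would carry both sizes along similarly, though, so it is a poor explanation for diverting 90% of the large beads while leaving 95% of the small ones. Dielectrophoretic force scales with radius cubed and drag with radius, giving the 10 μm beads roughly eleven times the sideways speed at comparable polarizability. Movement away from the electrodes is also the expected direction.

The counts would therefore support field-dependent size separation by negative dielectrophoresis: large beads are repelled into the far stream, while small beads move too little to leave the near one. The 90% and 95% figures are recoveries for these chips and settings, and outlet purity will also depend on the input mixture.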